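Use aged analogue co-crystals as the product reference

When interpreting a partly reacted enzyme crystal, the obvious product reference is a crystal soaked in authentic product. For Mason-Pfizer monkey virus (M-PMV) dUTPase co-crystallized with slowly hydrolysed α,β-imido-dUTP, that reference misleads. Partly reacted crystals show an extra peak within bonding distance of the α-phosphorus, and the usual dUMP pose leaves it empty. Co-crystals aged until the reaction finishes hold dUMP in a different pose, with an oxygen on the line of attack that fills the peak on superposition. They show this pose even without density for Mg2+ or the leaving group. Soaked-in dUMP has its phosphate shifted by roughly 1.5 Å and rotated.

Water attacks the analogue at the α-phosphorus. Product made in the active site may keep the geometry left by inversion, but this isn't established, and conditions in the aged drop could instead set the pose wherever the product formed. Don't treat the pose as proof of a reaction intermediate.

Grow the reference co-crystals exactly as you grew the partly reacted ones, and age them to completion, which takes over 4 days for this enzyme and analogue. A drop assay or phosphorus-31 NMR works for following conversion in solution. Confirm that the β- and γ-phosphates have vanished from the crystal's omit maps, since crystals kept in excess analogue can still show substrate after long incubation. Mixing enzyme with natural dUTP before crystallization is no substitute, as it gives the same pose as soaking.

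A workable model for the partly reacted crystal has substrate at occupancy q and aged-crystal product at 1 − q, with q taken from the leaving group. A pentacovalent model fits the extra peak about equally well, so that peak cannot decide between them. The mixture better explains why the leaving-group density is weaker than that of the α-phosphate.

Aged co-crystals are also the place to start with similar enzymes and slow analogues, although the distinct pose isn't established beyond this pair. An existing product structure is still a suitable reference if the leaving-group density is weak and superposition puts a product oxygen in your extra peak. If the peak stays empty, collect a fully aged sibling co-crystal and use its product pose to test the mixture before claiming a pentacovalent species.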